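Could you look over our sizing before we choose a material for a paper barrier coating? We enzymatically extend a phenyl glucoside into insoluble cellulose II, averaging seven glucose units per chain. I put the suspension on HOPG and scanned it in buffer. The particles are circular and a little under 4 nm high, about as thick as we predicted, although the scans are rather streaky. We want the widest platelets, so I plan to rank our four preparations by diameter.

Your circles are streaky, and they are on graphite. The related p-nitrophenyl material looks round and soft there and tracks poorly, whereas mica shows rigid sheets of nearly the same height. Your thickness therefore cannot vouch for those diameters.

Evidence is limited and your end group differs, so compare one preparation on both supports before ranking anything.

Spread 60 µL of a roughly 4 mg/mL aqueous suspension on about 1 cm² of fresh, untreated mica. Air-dry for 16 hours at room temperature, rinse with deionised water and clear droplets with gentle carbon dioxide. Once a nail polish rim has set, add about 220 µL of 50 mM sodium acetate, pH 5.0. Tap lightly with a soft, sharp probe (about 0.25 N/m, 5 nm radius).

If trace matches retrace and edges persist on rescanning, prepare all four this way. Rank them using several profiles per isolated sheet, excluding stacks. Quote the widths as those of mica-bound, dried and rehydrated platelets, since either surface may alter what you see.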